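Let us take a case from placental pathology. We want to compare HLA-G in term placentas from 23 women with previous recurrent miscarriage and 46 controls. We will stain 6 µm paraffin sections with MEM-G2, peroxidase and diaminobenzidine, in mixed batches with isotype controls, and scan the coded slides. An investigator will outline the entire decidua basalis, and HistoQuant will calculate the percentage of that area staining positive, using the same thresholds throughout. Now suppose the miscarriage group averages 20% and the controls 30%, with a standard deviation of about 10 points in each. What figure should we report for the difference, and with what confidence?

HLA-G in the decidua basalis comes mainly from extravillous trophoblast, so our stained percentage reflects both how much trophoblast is present and how much of it stains above threshold. That would matter if we claimed lower expression per cell, for which we would need a trophoblast marker such as cytokeratin 7. Our comparison is of positive area, however, and either cause gives a real difference in that quantity. With whole-region outlines, coded slides, mixed batches and fixed thresholds, we can take the measurements as they stand.

The difference is 10 percentage points, and its standard error is 10 × √(1/23 + 1/46), or about 2.55. With 67 degrees of freedom, the 95% margin is about 5.1 points, and t is about 3.9.

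We therefore report that the HLA-G-positive share of the decidua basalis is 10 percentage points lower in women with previous recurrent miscarriage (20% versus 30%), with a 95% confidence interval of about 5 to 15 points and a two-sided p of about 0.0002.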